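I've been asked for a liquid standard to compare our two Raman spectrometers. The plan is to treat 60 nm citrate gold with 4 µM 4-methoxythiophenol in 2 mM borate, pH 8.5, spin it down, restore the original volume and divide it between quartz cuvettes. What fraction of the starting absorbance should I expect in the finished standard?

A recovery estimate assumes that the pellet will come apart after its surface has been changed. Particles that repel through a loosely held ionic layer can lose that protection to a stronger binder, and packing them together then makes them stick.

My thiol removes citrate, and the centrifuge does the packing. With methoxy under these conditions, I should expect only about a fifth of the absorbance back. Settling clumps could then pass for a difference between instruments.

Methoxy's polarity is no help, because stability follows the Hammett constant. Donors, including methoxy at σp −0.27, aggregate this gold, while electron-withdrawing groups conserve its negative charge, probably through greater thiolate binding. I'll propose nitro (0.78) or cyano (0.66), choosing by the spectral range both instruments cover. Before filling cuvettes, I'll require a red suspension whose absorbance near 539 nm matches an uncoated sample from the same spin.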